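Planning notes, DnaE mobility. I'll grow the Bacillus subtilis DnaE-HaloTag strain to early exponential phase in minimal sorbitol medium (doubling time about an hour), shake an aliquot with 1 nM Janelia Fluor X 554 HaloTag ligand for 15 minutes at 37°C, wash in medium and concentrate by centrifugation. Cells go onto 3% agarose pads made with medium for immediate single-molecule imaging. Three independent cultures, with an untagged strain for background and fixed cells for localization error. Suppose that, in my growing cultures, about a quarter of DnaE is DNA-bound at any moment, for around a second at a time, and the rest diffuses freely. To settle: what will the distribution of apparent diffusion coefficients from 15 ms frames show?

A one-second binding event spans roughly 65 frames, so most short tracks will sample a single state, with little averaging between bound and free motion. Bound DnaE barely moves in 15 ms, so localization error will dominate its apparent coefficient. For an error of roughly 30 nm, σ²/Δt gives about 0.06 µm²/s. Free DnaE should be of order 1 µm²/s after blur and confinement.

Could the dye stress the cells enough to change these states? It is present at only 1 nM for a quarter of a doubling, the excess is washed away, and it attaches to the tag with no DNA-damaging chemistry involved. That gives no reason to expect altered growth or replication.

The distribution should therefore show two populations, clearest on a logarithmic axis: a slow peak near the fixed-cell value, containing roughly a quarter of the molecules, and a broad mobile peak at roughly tenfold or higher coefficients, containing the other three quarters. Short tracks will produce some overlap, but a two-component fit should recover approximately that split.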